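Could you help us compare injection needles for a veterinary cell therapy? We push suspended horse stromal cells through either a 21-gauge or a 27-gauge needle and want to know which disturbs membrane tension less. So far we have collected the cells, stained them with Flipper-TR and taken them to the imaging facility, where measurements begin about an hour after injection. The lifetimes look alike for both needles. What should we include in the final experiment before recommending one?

The most important change is to fix the cells as they leave the needle. Membranes can recover within minutes, so an hour could erase a real difference. Flipper-TR lifetime differences can persist in cells stained alive and fixed while still stretched.

1. Before loading the syringe, stain with 1 µM probe for 40 minutes at 37 °C.
2. Eject directly into paraformaldehyde at 4% final concentration. Also fix uninjected cells and cells rested for ten minutes. Give every sample 15 minutes at room temperature and two rinses.
3. Identically fix stained cells in full-strength and half-strength phosphate-buffered saline, maintaining those strengths and catching the latter while swollen.
4. Settle the samples on poly-L-lysine glass and image cell equators at a consistent interval after fixation. Fit two exponentials and compare the lifetime contributing most photons.

The swollen control must read higher than its isotonic partner. Otherwise, agreement between needles tells you nothing, and you should fix sooner or arrange live imaging. That check matters because support for this approach is limited to one cancer cell line. Rank the needles by their relative shifts from fixed, uninjected cells, without converting to absolute tension.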